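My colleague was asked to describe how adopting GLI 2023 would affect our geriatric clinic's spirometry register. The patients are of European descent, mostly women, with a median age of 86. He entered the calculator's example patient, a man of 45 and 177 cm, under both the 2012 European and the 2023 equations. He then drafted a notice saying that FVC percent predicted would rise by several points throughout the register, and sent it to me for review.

The example patient is four decades younger than the typical patient, and of the other sex. For women of average height, the 2023 FVC prediction climbs above all the 2012 predictions, European included, at roughly 78. For men, that takes until roughly 91. Much of this register will lose points, and its mean may well fall.

The draft treats a pooled equation as an average that must sit below the European one. A refitted model offers no such guarantee. Holding each ancestry's weight fixed across ages left Europeans predominant in late life, and their larger volumes probably flattened the fitted decline, although that cause is unproven.

He should run both equations for every patient and multiply the stored percentage by the 2012 prediction over the 2023 prediction. Plotting that ratio against age, by sex and height, will show where it drops below one. The notice should then say who gains and who loses.

He should also score the register with GLI 2012 Other, which retains the former age curve, and present both if the message changes. Sparse reference data leave open which suits such old patients better.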